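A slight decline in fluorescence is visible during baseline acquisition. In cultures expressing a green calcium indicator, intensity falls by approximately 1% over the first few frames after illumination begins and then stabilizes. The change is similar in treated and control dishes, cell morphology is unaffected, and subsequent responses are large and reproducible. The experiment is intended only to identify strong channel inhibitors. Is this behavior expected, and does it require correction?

Yes, this is expected, and it needs no correction for your purpose. A small initial drop that then stabilizes usually reflects reversible photoswitching of the indicator, slight bleaching or the light source settling. At about 1%, and equal in both groups, it is negligible beside the effect of a strong inhibitor.

Continue with the current protocol, with two small analysis habits:

- Calculate baseline fluorescence from the stable portion, for example the 10–20 seconds before stimulation, omitting the first few frames.
- Apply the same baseline window and illumination settings to every dish.

Existing data remain usable, and there is no need to repeat experiments. I would avoid fitting a bleaching curve, since extrapolating from a brief initial drop can introduce more error than it removes.

The matter would only deserve another look if the decline began to continue throughout the recording, grew to an appreciable fraction of the response, or differed between treatments. In that case, reduce the excitation intensity or frame rate first, and record an unstimulated dish for the full duration to measure the drift.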